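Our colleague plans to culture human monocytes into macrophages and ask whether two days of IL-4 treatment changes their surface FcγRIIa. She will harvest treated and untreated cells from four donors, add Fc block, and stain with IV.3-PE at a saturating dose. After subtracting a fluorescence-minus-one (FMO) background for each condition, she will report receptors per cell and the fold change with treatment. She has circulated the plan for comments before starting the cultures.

The plan needs an FcγRIIb block. In fresh healthy blood, a saturating dose of IV.3 stains FcγRIIb on B cells. Whether this matters in cultured macrophages, and by how much, is unsettled, but they can express FcγRIIb and treatment may alter its level. A shift in that receptor could then pass for a shift in FcγRIIa, or hide one. Her FMOs contain no IV.3, so they cannot account for it. She also cannot rely on the exemption for resting classical monocytes, whose large excess of FcγRIIa may not persist in culture.

She should stain both conditions as follows. First, she should add an Fc block such as Human TruStain FcX to cells on ice. Second, she should add unlabeled 2B6 N297Q, an aglycosylated antibody against FcγRIIb, at 10 µg/mL for around 15 minutes. Third, with no wash, she should add IV.3 for around 20 minutes. These times and the no-wash format are a place to begin. The IV.3 dose must remain saturating, or real FcγRIIa will go uncounted.

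The block works efficiently on blood B cells and preserves the signal from FcγRIIa-rich monocytes. For macrophages it is a sensible default that still needs testing, particularly as labs do not all see the same effect. Her first experiment should include Fc-blocked duplicates of IV.3 alone, 2B6 before IV.3, and FMO, for treated macrophages, untreated macrophages and fresh blood.

Should the blocked blood B cells remain brighter than FMO, she needs to titrate 2B6 and look for another source of background. Should classical monocytes become much dimmer, she needs to verify the blocker's dose and specificity. With those controls in order, a macrophage decrease beyond replicate scatter is grounds for keeping 2B6, though it will not explain how IV.3 binds.

She may drop the step only if neither culture condition responds to it across several donors with this IV.3 lot. Until then, she should calculate every fold change from blocked tubes.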